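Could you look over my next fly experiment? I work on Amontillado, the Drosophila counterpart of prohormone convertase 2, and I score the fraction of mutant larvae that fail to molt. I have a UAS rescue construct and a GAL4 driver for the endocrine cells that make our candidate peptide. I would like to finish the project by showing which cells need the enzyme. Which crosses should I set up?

Cross in drivers for those endocrine cells, other native sites and a tissue lacking the enzyme, then compare molting with non-transgenic mutant siblings. Also knock down the endogenous gene in each native site, because rescue alone cannot show where it is needed.

In C. elegans dauer formation, gut-expressed convertase can rival neuronal rescue despite apparently neuronal substrates, perhaps through secretion. That evidence is limited, and labs disagree for unknown reasons, with other traits rescued only from certain neurons. Your crosses must establish whether flies show anything similar. Base the claim of requirement on which knockdown disrupts molting.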